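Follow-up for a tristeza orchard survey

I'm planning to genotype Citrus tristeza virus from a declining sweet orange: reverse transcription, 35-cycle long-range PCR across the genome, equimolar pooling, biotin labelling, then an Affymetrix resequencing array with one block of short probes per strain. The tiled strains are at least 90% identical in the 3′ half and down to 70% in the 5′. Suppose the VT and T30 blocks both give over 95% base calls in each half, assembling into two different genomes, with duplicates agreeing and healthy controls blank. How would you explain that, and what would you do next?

The main question is whether one genotype could fill both blocks by cross-hybridization, which duplicates and healthy controls would not reveal. Short probes are sensitive to mismatches. Assuming 25-base probes and evenly scattered differences, roughly 7% would match another strain perfectly at 90% identity, and almost none at 70%. Conserved stretches and tolerated mismatches would add calls, especially in the 3′ half, but divergent 5′ regions would leave extensive gaps. Cross-hybridizing DNA would also tend to report its own sequence on both blocks. Over 95% calls in each half, yielding two different genomes, is far beyond what this effect could plausibly produce. A single recombinant fails for the same reason, since it supplies only one sequence at each position.

A narrower concern is that 35 cycles of long-range PCR can distort proportions and join related templates into chimeras. That cannot create two genomes from one, but it limits claims about abundance and recombination. The array also cannot establish which distant variants share a molecule.

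The best explanation is a mixed infection with VT-like and T30-like genotypes, which is common in long-lived trees repeatedly inoculated by aphids. The next step is genotype-specific RT-qPCR on a fresh extract, targeting the 5′ half, to confirm both and estimate their proportions. Cloned amplicons or long reads can then resolve the haplotypes, with any recombinant junction confirmed in independent, low-cycle reactions. Attributing the decline to either genotype additionally requires checking the rootstock, particularly for sour orange, and comparing neighbouring symptomless trees.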